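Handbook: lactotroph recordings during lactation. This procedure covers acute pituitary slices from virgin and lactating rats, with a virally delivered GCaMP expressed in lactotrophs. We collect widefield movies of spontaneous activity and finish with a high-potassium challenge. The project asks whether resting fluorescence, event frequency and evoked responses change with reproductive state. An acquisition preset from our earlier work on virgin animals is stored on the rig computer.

Each pixel value reflects illumination, indicator abundance and calcium, including the calcium present between events. Hormonal state can therefore change the brightness of quiet cells. In mouse arcuate kisspeptin neurons, gonadectomy can raise it severalfold without an evident increase in indicator. Support for that effect is limited, and any difference in lactotrophs must be tested directly.

1. Challenge pilot slices from both groups with high potassium before accepting the preset. This matters most, because settings chosen on dim tissue can clip bright tissue, while the opposite choice loses weak signals in noise.
2. Image every slice at one shared, nonsaturating setting. Subtract background and use event-free frames, so that resting values are comparable. Nest cells within slices and rats, since they are not independent.
3. Keep a single setting for events if it suits both groups. Otherwise, change only illumination until baseline histograms match, with exposure and gain constant. Initially place the 90th percentile of pixel intensity below about 30% of the camera's range to leave room for responses.
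4. Write down each setting and measure the power delivered. Matching removes the visible difference, which you can estimate afterward from (fluorescence − camera offset)/(power × exposure).
5. Convert traces to ΔF/F0 = (F − F0)/F0, using resting fluorescence as F0. Scale thresholds to individual cell noise, because noise varies between cells. Be careful with amplitudes, since a larger denominator shrinks an identical rise.
6. Inspect peaks for saturation, and confirm similar adjusted baselines and bleaching. Unequal light could otherwise introduce a group difference of its own.
7. Measure indicator protein before crediting expression for a brightness change, particularly with viral delivery. Claim altered resting calcium only after a calibrated ratiometric or lifetime measurement, because intensity alone cannot separate these explanations.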